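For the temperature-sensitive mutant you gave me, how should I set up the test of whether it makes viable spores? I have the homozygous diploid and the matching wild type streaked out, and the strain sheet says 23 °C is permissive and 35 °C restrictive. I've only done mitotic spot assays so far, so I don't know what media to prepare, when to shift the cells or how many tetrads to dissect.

Grow both diploids at 23 °C and shift them only once they are in sporulation medium, so that a growth defect doesn't masquerade as a meiotic one. Pilot the wild type first at 23, 32, 33, 34 and 35 °C, because many strains barely sporulate at 35 °C. Try both plates and liquid, since near their upper limit some strains sporulate well on agar but hardly at all in flasks. Use the warmest temperature that gives plenty of tetrads, and check by spot assay that it still restricts the mutant. Keep to one method for both strains and temperatures.

1. Prepare YPD, YPA (1% yeast extract, 2% peptone, 1% potassium acetate), liquid sporulation medium (1% potassium acetate) and sporulation plates (1% potassium acetate, 0.1% yeast extract, 0.05% glucose, 2% agar). Add any auxotrophic supplements to the last two at quarter strength. Pour level YPD plates for dissection.

2. Grow three colonies per strain to saturation in 5 mL YPD. For liquid sporulation, dilute into YPA at an OD600 of 0.2 and grow to about 1.2 to 1.5.

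3. For plates, pellet the YPD culture, resuspend in 450 µL water and spread 150 µL per plate. For liquid, wash twice in water and resuspend in sporulation medium at an OD600 of about 1.5, shaking hard in flasks one tenth full. Split each culture between 23 °C and the warm temperature.

4. Count asci among 200 cells on days two, three and five. Slower backgrounds may need a week, and allow plates ten days.

5. Digest with 0.5 mg/mL Zymolyase 20T in 1 M sorbitol for about 10 to 20 minutes at room temperature. Dissect 20 tetrads per culture, giving 60 per strain at each temperature, which is ample for a substantial defect.

6. Germinate everything at 23 °C and score after four or five days. Every mutant spore carries the allele, so warm plates would make good spores look dead.

Expect roughly 90% viability or better from the wild type at 23 °C. Your evidence for a defect is a larger drop with heat in the mutant than in the wild type. Record survivors per tetrad too, since an excess of two and zero suggests meiosis I nondisjunction.

If the warm mutant makes no asci, stain with DAPI to see where it stops, then try shifting at 2, 4, 8 and 12 hours to bypass any early requirement.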